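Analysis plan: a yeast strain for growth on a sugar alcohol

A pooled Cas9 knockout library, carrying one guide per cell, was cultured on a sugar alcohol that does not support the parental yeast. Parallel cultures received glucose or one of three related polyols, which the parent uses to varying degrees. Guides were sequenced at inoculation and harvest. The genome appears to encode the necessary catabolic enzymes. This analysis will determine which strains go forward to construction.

We will nominate three strains for simultaneous construction: a deletion of the leading repressor, a deletion of its best-supported partner, and the double. Rank alone is inadequate because a barely growing knockout can become hugely enriched in a stalled pool. A second repressor may still block other steps, and cells with one guide cannot reveal the benefit of removing both.

Fitness will be calculated as log2(final/initial abundance), centered so that a typical gene scores zero. Every regulator reliably above 1 on the target will remain a candidate, regardless of its distance from the leader. We will favor those strongly enriched on related polyols but not on glucose, then use homologs and any adjacent catabolic clusters to choose one controlling complementary steps.

The double will proceed even if neither single grows. All three will be compared with the parent for lag, rate, and final density in replicate on each polyol. A single that equals the double will be preferred. This check matters because the rationale rests on limited bacterial evidence and may not carry over to yeast.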